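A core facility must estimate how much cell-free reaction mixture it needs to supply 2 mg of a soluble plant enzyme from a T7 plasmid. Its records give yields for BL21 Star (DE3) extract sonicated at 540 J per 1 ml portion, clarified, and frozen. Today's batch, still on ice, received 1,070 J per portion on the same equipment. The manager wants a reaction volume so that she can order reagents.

The required volume is V = 2 mg / Y, where Y is soluble yield in mg/ml. Any overestimate of Y therefore leaves the order short.

Y depends on how much machinery sonication releases and how well that machinery works. Adding energy opens more cells, but beyond the optimum it lowers activity. Dose is joules divided by suspension volume, so the records describe 540 J/ml, about optimal for a 3 mm probe, while today's batch received double. The recorded Y is probably too high.

The processing rule changes too. At optimal energy, this strain has little to gain from a warm run-off incubation. At double the energy, there is lost activity that run-off can partly restore. Incubate the clarified extract at 37°C for one hour, centrifuge at 12,000 × g for 10 minutes at 4°C, and flash-freeze the supernatant. Freeze a small untreated sample as well.

The size of the recovery is too poorly established to predict. Express the enzyme in both samples in triplicate, check that treated yield exceeds untreated yield, and calculate V from the treated batch's measured Y.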